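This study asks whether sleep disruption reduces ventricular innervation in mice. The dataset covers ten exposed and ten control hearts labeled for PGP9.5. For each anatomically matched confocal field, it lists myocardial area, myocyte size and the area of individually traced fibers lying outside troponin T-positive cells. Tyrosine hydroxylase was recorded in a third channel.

We will divide traced fiber area by myocardial area and average the fields within each heart. PGP9.5 misleads when muscle and nerve signals are pooled, as in homogenates or whole-field intensity, because cardiomyocytes appear to make most of this protein even in healthy mouse ventricle. Our tracings contain only fibers outside myocytes, so that contribution is absent and needs no correction. We will express each heart relative to the control mean and compare groups as usual, reporting myocyte size and agreement with tyrosine hydroxylase alongside.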